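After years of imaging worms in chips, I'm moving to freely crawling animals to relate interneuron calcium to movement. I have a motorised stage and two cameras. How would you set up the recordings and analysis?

I'd use one camera for calcium and the other for behaviour. Coexpress GCaMP and mCherry under a sparse promoter, and put both colours on the more sensitive camera with an image splitter. The red reference matters because motion artefacts are much larger than in chips. Start with a 10x objective of NA 0.3 to 0.45, 20 frames per second and exposures of 10 ms or less.

Give the second camera a whole-worm view in infrared, and have the stage follow the red neuron. Trigger both cameras together and log stage position for every frame. Record young adults on thin, flat agar for about ten minutes, keeping food and time since transfer consistent, and blue light low because it provokes escape. Aim for 15 to 20 animals over three days, plus GFP controls.

For analysis, subtract background from each channel and calculate the fractional change in the green to red ratio. Combine stage and image coordinates to extract signed velocity, reversals, turns and path curvature, and note the ventral side so bends can be signed. Watch videos alongside traces before choosing measures, then use event-aligned averages and regression, with animals as replicates and time-shifted traces as the null.

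For bending, separate undulation from turning, since opposite changes in them can cancel in the total. Reconstruct the midline angles from the first two principal components of wild-type posture (eigenworms) for undulation, and take the remainder as turning. Sum the absolute angles of each and average around calcium peaks during forward movement.

Without a splitter, use one camera per colour and take movement from the track, sacrificing posture. If labelled neurons overlap, try a sparser driver before attempting volumetric imaging.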